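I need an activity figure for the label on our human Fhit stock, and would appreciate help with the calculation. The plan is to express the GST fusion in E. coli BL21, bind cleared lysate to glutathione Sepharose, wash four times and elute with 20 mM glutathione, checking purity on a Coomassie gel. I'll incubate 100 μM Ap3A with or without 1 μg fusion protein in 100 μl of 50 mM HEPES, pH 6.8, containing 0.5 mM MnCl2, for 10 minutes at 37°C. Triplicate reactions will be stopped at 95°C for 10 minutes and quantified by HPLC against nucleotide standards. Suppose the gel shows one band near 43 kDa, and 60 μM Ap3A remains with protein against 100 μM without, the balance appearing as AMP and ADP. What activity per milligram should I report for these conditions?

Your blank omits protein altogether, so strictly it assigns the hydrolysis to the whole preparation, including the tag and any bacterial carryover. Neither is a likely source. GST has no Ap3A hydrolase activity, and although E. coli has enzymes that cleave dinucleoside polyphosphates, they have no particular affinity for glutathione resin. After four washes and with a single band, a contaminant at roughly 1% would need about 40 μmol/min/mg on Ap3A to explain your result. The band matches GST (26 kDa) plus Fhit (17 kDa), and AMP plus ADP are Fhit's expected products, so you can reasonably credit the activity to Fhit.

The Ap3A concentration fell by 40 μM in 100 μl, which is 4 nmol. Over 10 minutes, that is 0.4 nmol/min, and dividing by 0.001 mg gives 400 nmol/min/mg.

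This is a ten-minute average, but the remaining 60 μM is still well above Fhit's low-micromolar Km, so substrate depletion should have slowed the reaction very little.

The label can read: "GST-Fhit (human), 0.40 U/mg fusion protein. One unit hydrolyses 1 μmol Ap3A per minute at 37°C in 50 mM HEPES, pH 6.8, 0.5 mM MnCl2, measured over 10 minutes with 100 μM Ap3A."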